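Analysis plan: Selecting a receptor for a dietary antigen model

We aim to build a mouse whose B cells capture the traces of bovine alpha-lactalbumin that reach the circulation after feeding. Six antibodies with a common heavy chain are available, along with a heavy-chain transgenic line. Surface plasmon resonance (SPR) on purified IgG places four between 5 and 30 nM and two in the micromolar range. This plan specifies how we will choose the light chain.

The primary endpoint will be receptor occupancy on B cells at the antigen concentration expected after feeding. SPR will serve only to set aside the micromolar clones, because soluble affinity can misorder membrane receptors even when the antigen is monomeric and expression is matched.

**Cells.** We will transduce the four remaining light chains, and one that yields a nonbinding receptor, into IL-7-cultured marrow from RAG-deficient, heavy-chain transgenic mice. All comparisons will use one narrow surface immunoglobulin gate, defined with a Fab to avoid crosslinking.

**Occupancy.** Singly biotinylated alpha-lactalbumin will be titrated from circulating levels to saturation, with the mouse protein tested alongside it. We will repeat the series with unlabeled antigen, detected by a noncompeting antibody after quick, identically timed washes. Occupancy will be calculated as (signal − background)/(saturating signal − background). Because cells are washed, it reflects both binding and retention.

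**Dissociation.** Cells loaded with labeled antigen will receive excess unlabeled competitor. We will fit signal = background + amplitude × exp(−koff × t) and report the half-life as 0.693/koff.

**Decision rule.** The clone with the highest occupancy at the relevant concentration will advance, with half-life as supporting evidence. A conflicting SPR order will not alter this decision.

**Confirmation.** We will preload cells with low-nanomolar biotinylated antigen, crosslink with avidin, and record calcium, using anti-IgM as the positive control. Responses to high doses of soluble antigen will not enter the ranking, since they need not track capture at low doses. Before making the line, we will transfer cells into antigen-fed mice of the intended strain and stain for bound antigen in spleen and mesenteric lymph nodes about a week later.

**Limitations.** Evidence that rankings can reverse is narrow, concerns insulin, and has no established mechanism. We will therefore report both rankings, without presuming that membrane expression improves binding.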